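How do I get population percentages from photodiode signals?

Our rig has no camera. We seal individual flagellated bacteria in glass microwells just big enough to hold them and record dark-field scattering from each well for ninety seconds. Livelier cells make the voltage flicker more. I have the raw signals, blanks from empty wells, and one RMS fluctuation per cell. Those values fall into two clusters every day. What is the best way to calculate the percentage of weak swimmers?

Best answer: A motile bacterium in a very small space can switch between lively motion and long subdued stretches, whichever detector is watching. One RMS value blends those states. Your lower cluster may therefore contain strong swimmers caught at a quiet time, and daily agreement would not expose them.

Take a rolling 5-second standard deviation of each voltage signal and divide it by the blank's standard deviation. Plot the results to see whether individual cells change level. Pool them with equal weight per cell and, if two modes emerge, fit two Gaussians and use their weighted crossing as a threshold.

Now find the proportion of each cell's windows below it. Tentatively, over 90% means persistently slow, under 10% means persistently fast, and the rest are switchers. Vary those untested limits. Report all three groups with the recording duration, keeping average time spent slow as a separate figure. Nonmotile controls will show which slow cells might not swim at all.

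Finally, compare 30, 60, and 90 seconds of signal. If the persistently slow group is still shrinking, you have an upper bound and need longer recordings.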